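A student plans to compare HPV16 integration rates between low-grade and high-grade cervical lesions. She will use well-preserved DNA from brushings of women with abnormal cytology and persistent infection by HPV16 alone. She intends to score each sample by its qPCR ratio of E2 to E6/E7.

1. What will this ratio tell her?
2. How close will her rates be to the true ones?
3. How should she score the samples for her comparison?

1. A copy-number ratio responds only to breaks that interrupt its amplicons, so hers reports on E2 alone.

2. They will be too low. She will miss about a quarter of integrations, mostly because the virus broke elsewhere.

3. She should span E1, E2, E4/E5, L2 and L1 with 1–2 kb amplicons, dividing each quantity by E6/E7. Misses then fall below a tenth with specificity almost unchanged, although high viral loads still conceal about a quarter. She should flag high-load negatives and compare grades by the proportion with any ratio below 0.9.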